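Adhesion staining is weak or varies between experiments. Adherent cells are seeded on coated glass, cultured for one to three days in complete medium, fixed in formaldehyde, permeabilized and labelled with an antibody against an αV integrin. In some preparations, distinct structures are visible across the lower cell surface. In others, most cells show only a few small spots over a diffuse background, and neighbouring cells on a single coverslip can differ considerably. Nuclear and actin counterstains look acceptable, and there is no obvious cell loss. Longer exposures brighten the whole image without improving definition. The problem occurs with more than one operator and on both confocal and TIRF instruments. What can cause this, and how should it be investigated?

The likeliest cause is real variation in adhesion assembly, driven by the matrix and time in culture. Acceptable counterstains and similar results across operators and microscopes argue against an imaging fault. αVβ5 clusters on vitronectin, including that adsorbed from serum, and its reticular adhesions enlarge over days. Fibronectin, whether coated or secreted, can suppress them, so local matrix deposition, density and recent migration can make neighbouring cells differ. Standardize the serum lot, passage range, seeding density and fixation time, and coat with freshly diluted vitronectin at 5 to 10 µg/mL for one hour at 37°C.

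The next possibility is poor detection. Some integrin antibodies are sensitive to fixation, and a pan-αV antibody labels several heterodimers plus diffuse and intracellular pools. Try 2% and 4% methanol-free formaldehyde for 10 minutes, followed by 0.1% Triton X-100 for five minutes. Titrate the antibody, include a secondary-only control, and compare with a validated β5 or αVβ5 antibody. Avoid PBS washes without calcium and magnesium before fixation, because integrin binding needs divalent cations.

To separate these causes, seed one suspension onto the current coating, fresh vitronectin and fibronectin, then fix at 24, 48 and 72 hours. If you need large αVβ5 networks in C2C12 myoblasts, also try thin fibrillar collagen I, which can give them within this window, whereas vitronectin may take over a week. Stain each time point with the same antibody mix, adding paxillin for focal adhesions and, on duplicates, AP2 for the clathrin lattices that occupy parts of reticular adhesions. If integrin structures and large AP2 patches appear and disappear together, the variation is biological. Large AP2 patches with little integrin signal point towards staining, whereas paxillin streaks alone could reflect other integrins.

If every condition is poor, include U2OS cells grown for three days as a positive control, check surface integrin by flow cytometry, test for mycoplasma and thaw an earlier passage. Some heterogeneity will remain, so choose fields using the actin channel and report both the fraction of positive cells and adhesion area per cell across three independent experiments.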